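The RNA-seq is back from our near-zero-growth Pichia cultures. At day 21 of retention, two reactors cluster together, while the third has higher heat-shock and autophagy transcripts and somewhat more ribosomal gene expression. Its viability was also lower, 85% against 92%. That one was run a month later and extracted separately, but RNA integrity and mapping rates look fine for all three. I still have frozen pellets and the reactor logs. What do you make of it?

My best bet is that the third culture really was different, since extraction cannot explain its lower viability. Stress normally represses ribosomal genes, so seeing both rise suggests a mixed population, with some cells deteriorating and others growing slightly faster on the spare glucose and lysis products. Run date and extraction batch are confounded, though, so this remains provisional.

One possible reason is a longer chemostat phase before retention. In Pichia, several extra days in a slow chemostat can mean higher maintenance and lower viability near zero growth, though whether that would give your transcript pattern is uncertain.

The next candidate is a disturbance shortly before sampling, such as a feed interruption and restart, which could leave both stress and regrowth signals. After that comes handling. A slow or warm harvest can induce stress transcripts within minutes, and different lysis or library preparation can shift whole gene classes despite good RNA integrity.

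Start with the logs, because they cost nothing. Compare days in chemostat mode, and calculate growth rate and glucose uptake per viable biomass for each reactor, allowing for death, sampling and any filter leakage. A longer chemostat phase with less biomass and higher uptake would support that explanation. Then overlay temperature, pH, dissolved oxygen, feed and off-gas CO2, especially for the last 48 hours, and compare medium lots and harvest times. Gradual divergence favours a different physiological state, while a late excursion favours a disturbance. Also check that the ribosomal signal comes from ribosomal protein genes, since residual rRNA would point to library preparation.

Next, re-extract pellets from all three together, including an earlier time point if you have one, and keep some material in reserve. Run RT-qPCR on HSP104, ATG8 and two ribosomal protein genes, normalised to two or three genes that are stable in your RNA-seq. If the difference disappears, it was processing, and you should resequence all three together. If it persists, it arose in the culture or at harvest, and finding it in earlier samples would favour the culture.

Keep the third reactor unless you find a documented fault, and report the analysis with and without it. If its chemostat phase was several days longer, present it separately instead of as a replicate. Avoid batch correction, which cannot separate batch from biology here. If your conclusions depend on that reactor, a fourth run, with chemostat duration matched to the first two, is the way to settle them.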